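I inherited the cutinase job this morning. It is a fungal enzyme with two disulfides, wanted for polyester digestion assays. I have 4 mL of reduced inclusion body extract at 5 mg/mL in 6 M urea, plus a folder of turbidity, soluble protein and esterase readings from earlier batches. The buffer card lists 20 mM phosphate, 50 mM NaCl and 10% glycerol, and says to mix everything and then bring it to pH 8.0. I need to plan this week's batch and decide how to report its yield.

Readings like those in the folder come from a competition that starts as the urea leaves. Some chains fold and pair their cysteines correctly, some clump and scatter light, and others remain dissolved in the wrong shape. That is why there are three measurements, and why activity counts most.

Could the instruction on the card tilt that competition? It could if the additive were arginine free base. That pushes weak phosphate up to pH 10 or a little beyond, which may itself discourage aggregation, and I would want to try an unadjusted portion beside a corrected one. But my additive is glycerol, which is neutral. Nothing on this card makes the buffer strongly alkaline, so I lose nothing by setting the pH last. I will follow it as written.

First I will mix the buffer, chill it and set it to 8.0. With the extract stirring on ice, I will drip in 4 mL of buffer containing 2 M urea, then 8 mL containing 1 M, then 16 mL containing 1 M, all freshly made. That takes the urea through 4 and 2.5 to 1.75 M. Another 16 mL without urea leaves me with 48 mL at about 0.42 mg/mL, below my ceiling of 0.5.

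The bag goes into the cold room for about 16 hours, and then into a new bath for another 6–12. Afterwards I will read the turbidity at 340 nm, spin the sample, and measure protein and esterase activity in the supernatant, using the same assay pH as the earlier batches. I also want a non-reducing gel to look for chains joined by disulfides.

I will report total units, meaning units per millilitre times millilitres recovered, with units per milligram alongside. Last, I will try a little in the storage buffer and move the rest only if it stays clear and active.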